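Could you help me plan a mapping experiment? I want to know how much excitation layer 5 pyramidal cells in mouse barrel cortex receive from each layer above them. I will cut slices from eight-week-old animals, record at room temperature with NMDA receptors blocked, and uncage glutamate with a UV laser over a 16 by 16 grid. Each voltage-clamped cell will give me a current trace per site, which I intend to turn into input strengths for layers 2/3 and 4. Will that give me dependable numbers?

Map every cell twice, once as planned and once with parvalbumin (PV) interneurons briefly silenced. Uncaging also recruits fast PV inhibition, which reduces the excitation you measure. In your preparation, expect the ordinary map to miss about a third of the layer 2/3 and layer 4 input seen with silencing.

1. Use PV-Cre mice, and inject a Cre-dependent eNpHR3.0 halorhodopsin virus 2–4 weeks before slicing. Check that expression spans the grid.
2. Illuminate the whole field at 593 nm from 7 ms before each flash until 60 ms after it. Make the light strong enough to abolish uncaging-evoked spikes in labeled PV cells. Avoid bath GABA-A blockers, which risk epileptiform activity.
3. Record in 50 µM D-AP5 near chloride reversal, about −60 mV depending on your solutions, and collect maps with and without yellow light.
4. At each site, sum the excitatory currents (EPSCs) beginning 3–25 ms after the flash, and subtract the expected spontaneous contribution. These recording and analysis settings work, though they haven't been shown to be the best.
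5. Check that the EPSC rate returns to baseline within about 10 ms, as it should for mostly monosynaptic input.
6. Calculate each layer's input separately for the two conditions.

Is this sure to give you the true connectivity? No. Silencing does reveal more upper-layer input under these conditions, but whether that map is more faithful to the wiring is unsettled. Some of the gain could come from extra spikes per presynaptic cell, a wider area of excitation or better detection of currents. Some inhibition will also survive, since only about half of PV cells express the opsin even near the injection.

The standard map alone would conceal how strongly your numbers depend on inhibition. Collect both maps from each cell, and publish them side by side for every layer.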